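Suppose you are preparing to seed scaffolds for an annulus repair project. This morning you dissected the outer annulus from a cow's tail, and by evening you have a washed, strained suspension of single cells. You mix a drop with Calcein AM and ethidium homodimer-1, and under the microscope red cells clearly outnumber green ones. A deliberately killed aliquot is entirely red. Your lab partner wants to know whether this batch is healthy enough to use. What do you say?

A green count includes only the living cells that the dye can reach. Within outer annulus pieces, even small ones, calcein can miss them while ethidium keeps working. You may see a few percent viability where an hour in 1 mg/mL Collagenase P at 37°C would reveal about ninety. Catching that takes fresh controls for each region, since dead controls stay red regardless.

But you have single cells in suspension, with no dense matrix in the way. So divide green by green plus red, believe the answer, and tell your partner the batch is poor.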